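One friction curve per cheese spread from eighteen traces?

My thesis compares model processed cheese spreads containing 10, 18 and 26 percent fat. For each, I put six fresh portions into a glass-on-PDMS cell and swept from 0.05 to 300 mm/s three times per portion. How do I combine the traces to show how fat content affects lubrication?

Averaging all eighteen could understate both friction and the differences between your spreads. The measurement itself apparently merges droplets into a persistent fat film, and some formulations are affected more than others.

For each spread, take the six first sweeps and plot their mean and standard deviation at every speed. That curve is closest to intact cheese. Make separate means for sweeps two and three, and assess shear stability from each portion's fractional drop in peak friction, (μ₁ − μ₃)/μ₁. The explanation rests on curve shapes, but microscopy can test it.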